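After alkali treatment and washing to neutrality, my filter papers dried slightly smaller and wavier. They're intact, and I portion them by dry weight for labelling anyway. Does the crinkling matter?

No, the crinkling shouldn't matter for labelling. Alkali swells cellulose fibres and, when strong enough, converts some or all of the cellulose I to cellulose II, so the paper normally dries smaller and wavier. Portioning by dry weight already takes care of the shrinkage.

Just check that each piece wets evenly and sits fully in the reaction liquid, and use one treated batch for each comparison, since treatment and drying affect accessibility. If the curl makes pieces awkward to fit, cut them smaller, or dry the next batch between blotters under a light weight. Otherwise, carry on with these as they are.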